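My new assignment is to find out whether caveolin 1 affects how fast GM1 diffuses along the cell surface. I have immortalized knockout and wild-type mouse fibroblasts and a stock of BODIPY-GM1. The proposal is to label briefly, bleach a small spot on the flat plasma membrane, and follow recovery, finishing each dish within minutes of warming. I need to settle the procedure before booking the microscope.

These cells make me pause over the labeling time. Some immortalized mouse fibroblast lines without caveolin 1 accumulate added glycosphingolipid in late endosomes or lysosomes after hours of exposure, despite appearing normal after 15 minutes. Labs don't all find the same thing, so if I were asking about the lipid's destination, I would test our lines with a 3-hour load and a 1-hour chase.

But I am measuring movement within the plasma membrane, in the first minutes after warming. Where the probe goes hours later has no bearing on that recovery curve. Long loading would actually hurt, since bright internal vesicles could drift through the spot. Brief labeling is right, and I will proceed as follows.

1. I will plate both lines on glass at matching densities, and code the dishes so that genotype cannot influence which cells I pick.
2. I will label with albumin-complexed BODIPY-GM1 on ice, using one concentration and time throughout, and wash away unbound probe in the cold.
3. I will warm one dish at a time to the same stage temperature, because diffusion depends on temperature.
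4. I will choose a flat, evenly labeled region without vesicles, record a baseline, bleach a spot of fixed size, and image rapidly until recovery levels off.
5. I will subtract background and use an unbleached region to correct for fading during acquisition.
6. I will fit each curve with a diffusion model suited to the bleach geometry, obtaining a diffusion coefficient and a mobile fraction. In thin regions, I must remember that both the upper and lower membranes contribute.
7. I will repeat on separate days and compare genotypes across those independent preparations.

Any dish that develops obvious internal puncta will be replaced with a freshly labeled one. I am booking the microscope for the short protocol as proposed.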